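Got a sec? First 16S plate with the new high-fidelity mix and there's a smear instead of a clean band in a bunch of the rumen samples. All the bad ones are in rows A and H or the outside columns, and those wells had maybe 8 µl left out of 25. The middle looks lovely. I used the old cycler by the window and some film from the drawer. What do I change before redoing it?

Change the seal first. Dropping from 25 to 8 µl around the edges is evaporation, which concentrates the salts, primers and enzyme enough to cause smearing. The good middle wells suggest your mix and programme are fine.

The drawer film is the likeliest culprit, as it may be old or meant only for storage. Use fresh PCR-rated film and press it down with an applicator, especially around the perimeter, or use strip caps. Next suspect the cycler's lid. Check that it reaches about 105 °C and clamps firmly, and that the plate fits the block. A compression pad can help if that model allows one.

Before using more samples, run a plate with 25 µl of water in the edge wells and a few central ones, using the new seal and the full programme. Spin it down and compare volumes. If the edges still lose liquid, move to another cycler. If you're stuck with this one, use capped tubes or just the inner 60 wells.

Then redo all the edge samples from the extracts with the same PCR settings, including any that gave a band, since their reaction conditions changed too. Include a no-template control and one good middle sample for comparison. You can keep the middle products if their volumes held and your negative was clean.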